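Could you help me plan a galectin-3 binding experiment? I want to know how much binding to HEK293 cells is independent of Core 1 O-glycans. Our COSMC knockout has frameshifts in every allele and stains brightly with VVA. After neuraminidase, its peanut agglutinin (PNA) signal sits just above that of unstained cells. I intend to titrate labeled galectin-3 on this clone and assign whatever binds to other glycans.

First establish whether your clone lacks Core 1. Its faint PNA signal may well be real, because COSMC2, once presumed a pseudogene, appears to chaperone the synthase C1GALT1 inefficiently. Frameshifts in COSMC leave that route open, so you could misassign galectin binding.

Stain your clone beside a C1GALT1 knockout, treating both with neuraminidase. PNA signal above that baseline probably represents Core 1, and its loss after COSMC2 deletion would implicate the backup. Evidence for this rests on lectin staining alone. Run your titration on verified C1GALT1 or COSMC/COSMC2 knockouts.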